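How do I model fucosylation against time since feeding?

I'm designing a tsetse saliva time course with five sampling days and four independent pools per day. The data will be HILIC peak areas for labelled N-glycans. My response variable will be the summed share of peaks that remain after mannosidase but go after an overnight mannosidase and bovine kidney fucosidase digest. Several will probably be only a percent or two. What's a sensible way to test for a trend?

Settle which peaks belong in the sum before you fit anything. Tsetse saliva has minor fucose-free glycans, terminating in GlcNAc, that partly survive mannosidase and vanish in that double digest, probably owing to a little β-N-acetylglucosaminidase in the fucosidase. Your definition would count them, and any change in their abundance would feed into your slope.

Make a reference mixture covering all five days. Incubate some with Streptococcus pneumoniae β-N-acetylglucosaminidase and no other enzyme, using 50 mM sodium acetate, a 10 μL volume and 16 hours at 37°C. Compare it with untreated mixture, and flag the lost peaks as GlcNAc-terminated.

Don't simply delete the flagged peaks, because some could have fucose too. Get mass spectra of the undigested mixture and assign compositions (fucose is 146 Da, GlcNAc is 203 Da). Keep only the fucose-containing peaks on your list.

For each pool, divide their summed area by the total glycan area in its undigested trace. Then fit a beta regression of that proportion on day, with each pool as one observation.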